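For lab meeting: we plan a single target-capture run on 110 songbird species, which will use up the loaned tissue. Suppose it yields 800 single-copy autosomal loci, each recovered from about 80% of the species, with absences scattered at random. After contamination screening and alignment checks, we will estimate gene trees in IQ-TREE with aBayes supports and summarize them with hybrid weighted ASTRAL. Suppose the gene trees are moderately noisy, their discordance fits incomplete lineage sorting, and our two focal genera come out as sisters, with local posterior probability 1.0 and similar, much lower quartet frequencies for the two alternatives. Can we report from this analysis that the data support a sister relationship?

Let's start with what capture could do to the signal. Baits favour sequences resembling their design reference, so divergent species can drop out together. Our absences are random, though, and with 80% recovery any four species share about 41% of the loci, or roughly 330 gene trees. That leaves plenty of information per quartet. Capture can also pull down paralogues and stray DNA, but we have single-copy loci, contamination screening and alignment checks.

Next we turn sequences into trees. aBayes supports can be generous, and because we use them as weights, some wrong branches will count for more than they deserve. To manufacture a sister relationship, however, those errors would have to favour the same pairing across many loci. Moderate noise mostly spreads votes among the resolutions, and hybrid weighting reduces the influence of quartets with weak support or long terminal branches. Weighted ASTRAL accommodates the aBayes scale, so we are using the tools as intended.

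Could the biology mislead us? Songbirds radiated rapidly, and with enough incomplete lineage sorting the commonest full gene tree can differ from the species tree. For unrooted quartets, however, the coalescent predicts that the commonest resolution matches the species tree and that the other two are equally frequent. That is our pattern. Gene flow with a neighbouring lineage would typically lift one alternative above the other, and we see no such imbalance. Nor are we leaning solely on a posterior of 1.0, which many loci can produce from a modest excess, because our winning quartet frequency is far above both alternatives.

Using up the tissue makes the run precious, but none of these concerns points to something more we would need to measure from it. With those results, the risk of a spurious grouping is small, so we can go ahead as planned and report that the data support a sister relationship between the two genera.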